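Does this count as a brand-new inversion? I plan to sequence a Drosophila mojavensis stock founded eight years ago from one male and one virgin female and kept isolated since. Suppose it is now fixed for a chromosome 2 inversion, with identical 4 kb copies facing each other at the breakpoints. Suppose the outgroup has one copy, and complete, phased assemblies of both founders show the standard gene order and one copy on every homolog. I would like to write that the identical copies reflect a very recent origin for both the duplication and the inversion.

Best answer: Yes, that reading is right.

Breakpoint copies give trouble when a lineage already had two of them and an inversion later broke between them. Their differences then include changes that built up before the inversion, making it look too old. A single-copy outgroup leaves that history open because a long stretch of unobserved ancestry separates it from the carriers.

Your founders close that gap. Every copy of chromosome 2 in the stock descends from their four homologs, and each of those has the standard order and a single copy of the segment. There was no old pair for the inversion to split. Both changes happened within the past eight years, and that limit depends on neither a molecular clock nor species dates.

The sequences look just as they should. Expected divergence is K = 2rT, and with r = 0.0111 substitutions per site per million years, eight years gives far less than one difference across 4 kb.

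Write that the duplication and the inversion both arose in the stock since its founding.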